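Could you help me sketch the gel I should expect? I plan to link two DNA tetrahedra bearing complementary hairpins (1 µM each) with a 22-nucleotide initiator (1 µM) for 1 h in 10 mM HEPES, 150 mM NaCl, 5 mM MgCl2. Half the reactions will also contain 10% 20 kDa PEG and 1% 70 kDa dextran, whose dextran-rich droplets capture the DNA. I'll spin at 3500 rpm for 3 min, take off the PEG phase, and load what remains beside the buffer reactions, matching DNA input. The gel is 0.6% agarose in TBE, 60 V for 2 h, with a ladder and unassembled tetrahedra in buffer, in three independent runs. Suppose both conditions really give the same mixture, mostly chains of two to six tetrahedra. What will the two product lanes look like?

The two lanes should look essentially alike. Each will show a ladder of two to six tetrahedra, running behind the unassembled control, with the longer chains probably merging into a smear and little DNA left in the wells.

You might wonder whether carried-over dextran could hold the DNA back and mimic larger assemblies. However, 70 kDa dextran is uncharged, soluble and does not bind DNA appreciably. Loading dye and running buffer dilute it, and the DNA migrates out of it early in a two-hour run. Any viscous delay might slightly broaden the bands, but it will not make short chains look like large aggregates in such an open gel.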